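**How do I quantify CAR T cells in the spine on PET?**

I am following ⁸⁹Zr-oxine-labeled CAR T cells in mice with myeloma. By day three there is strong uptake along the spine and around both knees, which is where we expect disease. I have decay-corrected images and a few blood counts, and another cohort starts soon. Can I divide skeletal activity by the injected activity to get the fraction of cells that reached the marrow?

**Best answer:** That fraction will probably be too high. When T cells die, their ⁸⁹Zr enters the bloodstream and accumulates in exactly those bones, tumor or no tumor. Mice given killed cells or free isotope can demonstrate this, but won't clean up your images.

Put the next cohort on deferoxamine, which carries the stray metal into urine without appearing to pull it from living cells. Once your protocol covers it, give 50 mg/kg in alternating leg muscles, first at 30 minutes before the T cells and then thrice daily until scanning is finished. Starting on day three would be too late for metal already in bone. Anyone using ⁶⁸Ga should substitute deferiprone, 26 mg/kg by gavage.

Leave one group unchelated to see how much signal is removable, and count marrow apart from bone at the end. True homing should remain, along with some background and labeled debris.

The supporting data are modest, so verify retention in your own cells. Also check renal function, since myeloma can impair the kidneys, and consider whether iron depletion would affect your tumor or T cells.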